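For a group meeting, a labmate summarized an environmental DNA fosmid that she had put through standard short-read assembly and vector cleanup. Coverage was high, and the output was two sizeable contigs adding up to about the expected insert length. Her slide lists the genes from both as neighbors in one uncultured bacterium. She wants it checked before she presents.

Resolve the whole circle with long reads, keeping the vector and requiring reads that extend through each backbone into unique DNA at both ends. Back this up with a diagnostic digest. One fosmid can hold two unrelated inserts separated by two full backbones, which short reads merge and cleanup discards. Such a molecule can still be small enough to package, so the expected length proves nothing. Unless the contigs connect without intervening vector, she cannot claim neighbors or even one bacterium. For now, the slide should say that their linkage is unknown.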